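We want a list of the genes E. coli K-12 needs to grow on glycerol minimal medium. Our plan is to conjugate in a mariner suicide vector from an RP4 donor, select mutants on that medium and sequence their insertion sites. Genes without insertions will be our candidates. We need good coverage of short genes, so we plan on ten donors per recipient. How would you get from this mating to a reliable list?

Add trbK to the transposon before making this library. Your list depends on dense coverage, since a short gene can lack insertions by chance in a sparse pool. With an ordinary vector, a tenfold donor excess can thin the pool, because recipients have no entry exclusion and the transfer machinery leaves far fewer able to form colonies. Supplying that exclusion through trbK gives about thirty times more mariner mutants in E. coli at this ratio.

Express the gene from BBa_J23108, with a ribosome-binding site designed for 50,000 arbitrary units using the De Novo DNA calculator. Mate at 10:1 on LB agar at 30°C for 5 hours. Wash the cells, counterselect donors and select mutants on both glycerol and rich medium. Measure mutants per mating, since the edited share of survivors says nothing about how many cells were lost.

Then count unique insertion sites, because siblings add no coverage. Retained trbK could affect fitness, so plan to confirm key hits with clean deletions. Shortlist genes that are well covered on rich medium but depleted on glycerol.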